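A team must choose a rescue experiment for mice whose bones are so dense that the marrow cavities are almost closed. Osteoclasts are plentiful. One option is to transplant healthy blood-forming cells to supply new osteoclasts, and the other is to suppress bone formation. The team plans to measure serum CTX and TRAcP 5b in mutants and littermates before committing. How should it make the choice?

Dense bone with plentiful osteoclasts is the telling detail, because cells can be present without working.

**1. Would high CTX justify dropping the transplant?**

No. Globally Snx10-deficient mice can reach roughly 2.5 times normal CTX with osteoclasts that scarcely resorb in culture. If this line behaves likewise, the team would wrongly target formation. Correcting for TRAcP 5b might mislead too, because the same fault may reduce its secretion.

**2. What should be measured before choosing?**

The team should pair CTX with a direct resorption test in about six mutants and six wild-type littermates. With the cavities nearly closed, both groups should provide spleen precursors. Equal numbers are differentiated on bone slices, and pit volume per osteoclast is compared. A run with barely resorbing controls must be repeated.

**3. How does the result guide the rescue?**

Normal pits call for histology alongside CTX before formation is blamed, as resorption might still fail inside the mouse. Poor pits from osteoclasts that have formed show a cellular defect regardless of CTX, and the team should then test the transplant first.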